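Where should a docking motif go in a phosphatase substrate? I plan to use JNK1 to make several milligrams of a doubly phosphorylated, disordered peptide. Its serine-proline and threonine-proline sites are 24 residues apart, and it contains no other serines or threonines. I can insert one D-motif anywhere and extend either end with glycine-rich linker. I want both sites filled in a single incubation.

Stray phosphorylation would be most people's concern, but you have no other serines or threonines for JNK1 to modify.

The real choice is where to anchor an enzyme that has two targets to reach. Minimising both distances suggests the midpoint. However, a docked enzyme faces a particular way along a chain, so equally close targets need not be equally accessible. A central motif would leave one of your sites upstream, where JNK1 reacts very slowly, probably because the chain has to turn back into the active site. You could end up with largely singly phosphorylated material and underestimate the phosphate available in your assay.

Put the D-motif N-terminal to both sites, with the first about 15 residues downstream and the second at 39. Across roughly 13 to 43 residues on that side, extra distance costs little. The rates depend mainly on the flanking sequence and the acceptor. Serine is faster than threonine, so the threonine will probably set your incubation time even if it is the nearer site, though flanks can overturn that ranking.

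Reports from other labs are mixed, so check a small labelled batch by time-resolved NMR before scaling up. Fit each site to p(t) = 1 − exp(−kt) and take the smaller rate constant. Under the same conditions, allow about 3/k_slow for 95% occupancy, or 4.6/k_slow for 99%, and confirm that both sites are filled before removing the kinase.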